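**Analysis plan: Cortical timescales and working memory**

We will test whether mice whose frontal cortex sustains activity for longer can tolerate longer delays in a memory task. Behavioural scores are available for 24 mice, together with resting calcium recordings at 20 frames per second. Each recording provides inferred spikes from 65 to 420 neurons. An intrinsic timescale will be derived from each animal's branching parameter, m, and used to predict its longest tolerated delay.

The natural first choice is multistep regression on all available neurons. However, fixed subsets summed into slow frames depress m, severely below roughly 100 cells, so poor yield would masquerade as a short timescale.

We will therefore fit lagged regression slopes of summed activity to r_k = b·m^k for random subsets of increasing size. Blind to behaviour, we will select one count where m plateaus, provisionally at least 125, and report mice excluded for falling short. Mean m across draws will give the predictor, τ = −50 ms/ln(m). Because matching is an untested precaution, we will recheck the association at other counts.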